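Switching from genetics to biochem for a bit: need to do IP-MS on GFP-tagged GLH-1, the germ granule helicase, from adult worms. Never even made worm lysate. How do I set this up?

I'd cryogrind young adults and do a short IP with GFP-Trap magnetic agarose. Use wild-type GLH-1, endogenously tagged if possible, with four biological replicates and a matched control. Germline-expressed GFP alone is best, though untagged N2 will do.

Synchronize by bleaching and grow 50,000 to 100,000 worms per sample on roughly five to ten richly seeded 15 cm plates. Check for perinuclear GFP, then harvest before they starve. Wash three times in M9 and once in 50 mM HEPES pH 7.5, 150 mM KCl, 1 mM EGTA and 10% glycerol. Resuspend in an equal volume, drip into liquid nitrogen, and store the pearls at -80°C.

Grind them in a nitrogen-cooled mortar or mixer mill. Check a thawed speck under the microscope and keep going until few intact worms remain, because detergent won't open the cuticle. Thaw in an equal volume of the same buffer with protease inhibitors, EDTA at 1 mM and NP-40 at 0.2 to 0.5% final. Vasa-family helicases like GLH-1 need magnesium for ATP turnover, so EDTA may stall them with partners still bound. Sonicate briefly on ice, spin at 16,000 g for 15 minutes, and collect the supernatant from under the fat layer. Sonication alone also works, but risks heating the sample.

Rotate 3 to 5 mg of protein with 25 µl of beads for one hour at 4°C. Wash three times in lysis buffer and three times without detergent or glycerol, changing tubes at the end. Submit for on-bead digestion, agreeing the final buffer with your facility beforehand.

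Pilot one sample first, blotting input, pellet, unbound and bound fractions for GFP. Granule proteins can pellet, so spin more gently or sonicate a little longer if GLH-1 does. An RNase A split will show which partners depend on RNA, and known associates such as PRG-1 and other GLHs are a good sign in the MS.

EDTA may not suit GLH-1, so also pilot 5 mM magnesium acetate in its place, with and without ATP or AMP-PNP, comparing PRG-1 recovery relative to bait. Some partners need nucleotide and others are displaced by it, so submit samples with and without it.

If you recover bait but few partners, try light formaldehyde crosslinking or TurboID, since granule contacts often dissolve on lysis.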